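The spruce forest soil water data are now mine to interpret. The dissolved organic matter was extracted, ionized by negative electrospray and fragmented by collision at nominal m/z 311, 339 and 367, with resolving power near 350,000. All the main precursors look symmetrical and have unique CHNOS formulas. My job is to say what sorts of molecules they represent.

My peaks are about 1 mDa wide, which leaves room for other compositions as well as isomers. The formulas are unique only among the five elements searched. I particularly doubt the CHOS ones, and a subformula filter would silently remove any sign of P, Cl or F beneath them.

I will leave that filter off, recalibrate with water and CO₂ losses, and preserve fragments lacking formulas. In each window I will take all measured differences between singly charged precursors and products, then look them up, initially within ±0.2 mDa, in a large negative-mode loss list that includes phosphorus and halogens.

The matches that conflict with a formula get read first. If they keep appearing, outnumber decoy hits and survive tolerance changes, I will label the peak possibly mixed or misassigned, widen the element set, and seek isotopologue or higher-resolution confirmation. Nobody knows how common such overlaps are, and a match alone is only a lead.

For consistent peaks I can report putative class proportions, comparing similar abundances. Those that hardly fragment remain of unknown purity.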